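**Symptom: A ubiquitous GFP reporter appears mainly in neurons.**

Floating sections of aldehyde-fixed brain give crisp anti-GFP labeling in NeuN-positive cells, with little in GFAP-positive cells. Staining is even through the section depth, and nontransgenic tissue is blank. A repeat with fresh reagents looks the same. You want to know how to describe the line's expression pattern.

**Possible cause:** Fixation may have concealed GFP epitopes. Neurons can retain ample signal while fainter astrocytes vanish, imitating promoter preference or silencing. Your depth check and blank control cannot reveal this.

**Remedy:** Before blocking, heat washed sections in 0.1 M Tris (pH 8.0) with 50 mM glycine for 15 minutes at 80°C. Let them cool and rinse in 0.1 M phosphate buffer. Stain them alongside adjacent unheated sections, including nontransgenic tissue in each batch to set its threshold. Use anti-GFP, because heat can dim native fluorescence, and keep imaging settings identical. Region by region, score the proportion of marker-positive cells that contain GFP. Include S100β or SOX9 in cortex, since GFAP alone overlooks many astrocytes.

**Decision:** Adopt heating if that proportion rises, controls remain blank, and tissue structure and markers hold up. Skip it if nothing is gained, as may happen with light fixation. The benefit has not been quantified or established across antibodies and fixatives. Reserve unheated sections for heat-sensitive markers.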